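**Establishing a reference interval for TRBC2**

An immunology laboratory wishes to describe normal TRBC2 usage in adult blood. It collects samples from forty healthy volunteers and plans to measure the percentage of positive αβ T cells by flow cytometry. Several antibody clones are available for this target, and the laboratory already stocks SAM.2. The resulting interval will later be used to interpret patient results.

Clone choice can shift the interval. SAM.2 may undercount by a few to over twenty percentage points, and normalization to single-positive cells leaves bias. Because laboratories' findings differ, validate locally by co-staining TRBC1 and TRBC2. Healthy, live CD3+TCRγδ− singlets should form two distinct clusters, with roughly 3% or fewer unstained. If so, report TRBC2+ cells over all αβ T cells; otherwise, evaluate another clone, such as JX1.1.

The TRBC1-negative fraction is a fallback only for healthy cells showing two clean peaks. Patient samples need both stains, since tumors may lack both chains.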